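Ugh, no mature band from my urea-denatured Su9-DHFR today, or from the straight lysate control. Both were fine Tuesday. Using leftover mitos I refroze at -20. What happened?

The refrozen mitos are almost certainly the problem. A second freeze, especially a slow one at -20°C, damages the membranes, so they can't hold the potential that Su9-DHFR needs. Urea denaturation bypasses unfolding but not that requirement, which explains why both precursors failed together.

Bin the leftovers and thaw an untouched -80°C aliquot quickly, keep it on ice and use it promptly. Import the lysate precursor for 5 and 15 minutes at 25°C with 2 mM ATP and 2 mM NADH, including a 1 µM valinomycin control, and split each sample for treatment with and without proteinase K. If the mature band returns, you have your answer.

If fresh mitos fail too, check these in order:

1. The energy mix may have gone off. NADH keeps poorly in solution, so make it fresh, use a new aliquot of neutralised ATP, and add creatine phosphate and creatine kinase.
2. Valinomycin or another uncoupler may have got into a shared reagent. Remake the import buffer and pipette the inhibitor tubes last.
3. The precursor or detection may have failed. Look at today's input lanes, where a strong full-length band rules this out. If they are weak too, check the exposure and translate again.

If it still won't work, borrow mitos that are importing well for someone else, or check yours for a valinomycin-sensitive potential with DiSC3(5), before committing to a new prep.

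For the future, snap-freeze single-use aliquots in liquid nitrogen at about 10 mg/ml in sucrose buffer and store them at -80°C. Sizing them for one experiment removes the temptation to save leftovers.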